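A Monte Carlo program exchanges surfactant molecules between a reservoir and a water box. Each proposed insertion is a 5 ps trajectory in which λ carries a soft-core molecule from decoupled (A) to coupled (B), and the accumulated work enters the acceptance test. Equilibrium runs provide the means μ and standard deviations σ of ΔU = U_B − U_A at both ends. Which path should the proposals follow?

Water left inside the surfactant raises ΔU and wastes work, yet linear mixing weights B's forces by λ regardless. To obtain feedback, envelop the soft-core states, with β = 1/kT:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))].

Differentiating gives B the weight λ/[λ + (1−λ)exp(sβ(ΔU−E))]. For negative s, this exceeds λ whenever ΔU exceeds E, expelling lingering water earlier. Hence move the target as E = (1−λ)μ_A + λμ_B and start with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B).

Count the offset's motion in the insertion work, then add E(1). Monte Carlo gains need checking against linear proposals.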